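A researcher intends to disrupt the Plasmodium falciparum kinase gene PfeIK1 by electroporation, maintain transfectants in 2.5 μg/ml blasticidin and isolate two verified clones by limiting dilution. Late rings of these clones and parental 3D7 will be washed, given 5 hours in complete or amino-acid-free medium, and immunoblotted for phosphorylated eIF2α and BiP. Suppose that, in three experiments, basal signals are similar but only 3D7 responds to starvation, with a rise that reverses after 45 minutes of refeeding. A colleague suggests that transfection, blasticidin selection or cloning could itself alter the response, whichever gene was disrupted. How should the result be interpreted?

Your colleague is right that the clones differ from 3D7 in drug exposure and culture history as well as in PfeIK1. Blasticidin offers the most specific alternative, because slowing translation spares amino acids and could reduce the uncharged tRNA that signals starvation. To abolish the response, though, it would have to suppress translation strongly throughout the five hours. Your clones grow in the drug because they inactivate it, and they are washed before the assay, so that is unlikely provided both assay media are drug-free. Similar basal phosphorylation also argues against chronic stress having used up the response. Selection can reduce red cell permeability to nutrients, but that would hardly keep parasites supplied in medium lacking amino acids.

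Transfection or cloning could instead have fixed an unrelated defect. It would have to eliminate this particular response in both clones while leaving basal phosphorylation intact. The clones could share such a change if they descend from one integrant, but that is much less likely than an effect of deliberately disrupting a GCN2-like eIF2α kinase. The reversal on refeeding also shows that the parental rise is regulated and does not simply reflect dying parasites.

I would interpret the result as good evidence that PfeIK1 is required for starvation-induced eIF2α phosphorylation at this stage, with another kinase presumably supplying the basal signal. An unrelated blasticidin-selected clone or complementation would strengthen that conclusion, but the reading stands without them. The blots alone do not establish direct phosphorylation or a survival benefit.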